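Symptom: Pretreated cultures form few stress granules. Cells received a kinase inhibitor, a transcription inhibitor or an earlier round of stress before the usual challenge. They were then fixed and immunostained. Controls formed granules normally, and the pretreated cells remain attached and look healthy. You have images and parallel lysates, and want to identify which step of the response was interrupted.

Possible cause: The pretreatment may have shifted nuclear RNA-binding proteins into the cytoplasm. C16, actinomycin D and recent recovery from arsenite all relocate HuR and TIA-1, and all suppress granules. The incoming proteins are proposed to keep mRNA soluble after it leaves polysomes. A pathway diagram misses this effect. An hour of pretreatment with the PKR inhibitor C16 at 5 μM can prevent nearly all arsenite granules with no loss of eIF2α phosphorylation, although arsenite relies mainly on HRI.

Work through these checks, giving priority to the first.

1. Locate HuR after pretreatment alone and after pretreatment plus stress. Divide its mean intensity in each nucleus by that in the same cell's cytoplasm. If the ratio falls below controls, do not yet blame the drug's named target.

2. Rescore with endogenous YB-1, since relocation alters HuR and TIA-1 backgrounds. Use total granule area × (mean granule intensity − adjacent cytoplasmic intensity). Overexpressed YB-1 is unsuitable because it inhibits granules.

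3. Titrate concentration and lead time, then graph that score against the HuR ratio. Choose conditions that block the target without displacing HuR, or use genetic depletion.

4. Assay phospho-eIF2α. A sustained signal in cultures lacking granules points to a downstream or parallel block.

5. Challenge instead with puromycin (2.5 μg/ml) and VER-155008 (10 μM), then withdraw only the test drug. With C16, expect nuclear HuR and granules to recover in about an hour.

6. Enucleate cells with one hour in 1 μM cytochalasin D, followed by centrifugation of inverted coverslips (8,000 × g, 25 minutes, 34°C). Wash and allow an hour's recovery before treating. Cells normally assemble granules with or without nuclei, so suppression confined to intact neighbors shows a nuclear requirement.

Limits: That requirement is known only for actinomycin D. The evidence covers a single cell line, leaves lower C16 doses unsettled, and does not prove that HuR causes suppression. Polysome-trapping drugs such as cycloheximide act by another mechanism.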